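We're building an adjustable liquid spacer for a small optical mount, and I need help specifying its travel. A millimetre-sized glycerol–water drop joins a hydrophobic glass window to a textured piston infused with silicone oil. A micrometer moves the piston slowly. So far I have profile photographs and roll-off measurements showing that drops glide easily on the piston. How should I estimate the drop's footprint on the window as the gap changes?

The usual approach assigns the window its dry angles, or treats it as lubricated once oil arrives. Both overlook that oil creeping along the drop can form a pinning ridge there.

Measure footprint and angle at both ends over your full travel. Expect an almost constant window footprint, with the piston end doing nearly all the sliding. Allow for roughly twice the window's dry angle range, changing continuously without plateaus. Evidence is limited to one slow-moving system, so check your window with a sessile drop before and after oil exposure.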